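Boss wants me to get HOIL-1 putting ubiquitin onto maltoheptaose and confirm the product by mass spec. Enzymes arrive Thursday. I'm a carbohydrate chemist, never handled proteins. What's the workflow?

Mix HOIL-1 with E1 (which activates ubiquitin using ATP), E2 (which carries it), ubiquitin and your sugar, then look for the mass gain on intact ubiquitin. The product is an ester, so avoid base and heat.

1. Before Thursday, check that you have E1 (UBE1), E2 (UBE2L3, also called UbcH7) and untagged ubiquitin, and book intact protein LC-MS. Get some M1- or K63-linked ubiquitin chains too, as they strongly stimulate HOIL-1.

2. Store the enzymes at −80 °C. Thaw on ice, never vortex, and snap-freeze single-use aliquots.

3. Start with 50 µL containing 0.2 to 0.5 µM E1, 2 µM E2, 2 to 5 µM HOIL-1, 30 µM ubiquitin, 2 µM chains and 10 mM maltoheptaose. Use 50 mM HEPES pH 7.5, 100 mM NaCl, 10 mM magnesium chloride and 0.5 mM TCEP. Minimise Tris and glycerol, which can compete as acceptors.

4. Add neutralised ATP to 5 mM, incubate at 30 °C, and sample at 0, 30, 60 and 120 minutes. Include controls lacking ATP, HOIL-1 or sugar.

5. Quench by diluting tenfold into 0.5% formic acid. Run on a C4 column in water/acetonitrile with 0.1% formic acid, using positive electrospray and diverting the early salts and sugar to waste.

6. Deconvolute the spectrum. Ubiquitin averages 8,564.8 Da, and your product should be 9,699.8 Da, a gain of 1,135.0.

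7. Confirm the ester by treating an unquenched sample with 1 M hydroxylamine, pH 8.5, for an hour at 37 °C. The adduct should disappear.

MALDI-TOF after tip desalting is a good alternative for quick screening. Establishing which hydroxyl reacted is best done by scaling up for NMR.

If there is no product, ask a biochemist to check E2 loading on a non-reducing gel. If that works, increase HOIL-1 and the sugar. Keep EDTA out throughout, because HOIL-1 needs its bound zinc.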